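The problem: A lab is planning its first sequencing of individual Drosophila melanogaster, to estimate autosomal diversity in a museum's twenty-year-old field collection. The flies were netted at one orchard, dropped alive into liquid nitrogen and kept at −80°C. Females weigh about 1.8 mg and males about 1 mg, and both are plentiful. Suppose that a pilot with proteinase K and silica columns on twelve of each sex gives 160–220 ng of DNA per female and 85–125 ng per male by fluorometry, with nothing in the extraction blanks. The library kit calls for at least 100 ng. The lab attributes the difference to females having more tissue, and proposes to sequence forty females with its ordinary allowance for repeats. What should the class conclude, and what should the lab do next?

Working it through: A fluorometer reading counts all double-stranded DNA released from a fly and recovered from the column, whoever it belonged to. The diversity estimate then assumes that each library represents one diploid individual. The question is whether the extra female DNA could break that assumption.

Reagent contamination is unlikely given the clean blanks. Microbes growing after death are also unlikely, because the flies were frozen alive and stayed frozen. Gut microbes and Wolbachia may contribute some DNA, but their reads would mostly fail to map to the fly genome, costing a little depth without appreciably adding variants.

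Stored sperm deserves more thought, since wild females have usually mated and their mates' DNA would map perfectly well. From known fly biology, a female stores roughly several hundred to a thousand sperm, each carrying about 0.18 pg of DNA. That is at most about 0.2 ng, or a thousandth of her yield. Even several thousand sperm from a recent mating would contribute under one percent. This cannot explain a gap of about 85 ng, and is far below the half of reads expected for a true heterozygous allele.

Ovaries contain polyploid nurse and follicle cells, which do add substantial DNA. They copy the female's own genome, however, so they can change coverage in some regions without introducing another individual's alleles.

The tissue explanation also fits the arithmetic. The middle of the female range is 190 ng from 1.8 mg, or about 106 ng per mg, and the middle of the male range is 105 ng from 1 mg. There is no excess left to explain. Both sexes sample the same autosomal gene pool, so using only females should not bias the estimate. Every pilot female cleared the kit's requirement by at least 60 ng, whereas some males fell short.

The class can conclude with good confidence that body size adequately accounts for the difference. The lab should go ahead and sequence forty females with its ordinary allowance for repeats.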